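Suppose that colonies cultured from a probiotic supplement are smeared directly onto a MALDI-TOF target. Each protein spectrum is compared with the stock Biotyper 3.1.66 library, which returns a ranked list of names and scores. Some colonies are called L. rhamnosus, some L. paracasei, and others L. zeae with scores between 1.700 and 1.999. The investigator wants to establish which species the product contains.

The telling detail is that the name L. zeae comes with a low score. The software reports whichever reference fits best, so a weak winner means that nothing fitted well.

Related species share many peaks. An uneven smear or an unrepresented commercial strain could therefore let a neighbor win, although the actual cause is unproven. Thirteen L. rhamnosus references offer no guarantee, because all thirteen can fit poorly together.

To work backward from the call, apply Bayes' rule:

P(species | call) ∝ P(call | species) × P(species).

True L. zeae is unexpected in supplements. True L. casei is less common than labels imply, since the name often covers L. paracasei, and it can score well against its single reference. L. rhamnosus is common and yields this weak call fairly often, so its product of probabilities should be the largest.

It follows that the first test is an L. rhamnosus PCR that excludes L. zeae and L. casei. Confirm positives independently, because the evidence is limited. A different library, full extraction or a source such as raw milk changes the probabilities and may change the answer.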